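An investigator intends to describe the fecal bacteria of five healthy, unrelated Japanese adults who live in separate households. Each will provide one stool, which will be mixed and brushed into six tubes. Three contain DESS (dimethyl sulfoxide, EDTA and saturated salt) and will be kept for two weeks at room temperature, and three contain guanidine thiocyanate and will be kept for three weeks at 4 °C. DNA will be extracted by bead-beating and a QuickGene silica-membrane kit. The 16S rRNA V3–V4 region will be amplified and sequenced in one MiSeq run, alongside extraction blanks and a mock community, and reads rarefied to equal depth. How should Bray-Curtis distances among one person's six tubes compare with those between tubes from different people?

The natural expectation is that one person's six tubes will resemble each other far more than they resemble anyone else's. They come from a single mixed stool, whereas unrelated adults in separate households differ considerably in both the strains they carry and the proportions of major genera such as Bacteroides, Prevotella, Bifidobacterium and Faecalibacterium. Bray-Curtis distance responds strongly to those differences in abundance.

What could undo this is the storage. The two sets of tubes differ in preservative, temperature and time, and if bacteria grew or DNA decayed selectively in one set, samples might group by treatment. For that to happen, storage would have to reshape the community about as much as changing the donor does. That is very unlikely here. DESS suppresses growth with saturated salt and inhibits nucleases by chelating their metal ions, while guanidine thiocyanate denatures proteins and stops microbial activity. Both preserve fecal DNA well over a few weeks. They may slightly alter how readily some taxa lyse, but bead-beating limits that effect, and every donor is represented equally in both treatments. The shared extraction method, single sequencing run and equal read depth leave little other technical variation, and stool contains so much bacterial DNA that reagent contaminants contribute very little.

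As a rough guide at the sequence-variant level, replicate tubes in the same preservative might differ by 0.05 to 0.15, and the same stool in different preservatives by 0.1 to 0.25. Tubes from different people would more likely differ by 0.5 to 0.9. Grouping reads by genus would lower the values while preserving their order.

The expectation holds. Within-person distances should be much smaller than between-person distances, and an ordination should show five distinct clusters of six tubes, with at most a small separation by storage method inside each.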